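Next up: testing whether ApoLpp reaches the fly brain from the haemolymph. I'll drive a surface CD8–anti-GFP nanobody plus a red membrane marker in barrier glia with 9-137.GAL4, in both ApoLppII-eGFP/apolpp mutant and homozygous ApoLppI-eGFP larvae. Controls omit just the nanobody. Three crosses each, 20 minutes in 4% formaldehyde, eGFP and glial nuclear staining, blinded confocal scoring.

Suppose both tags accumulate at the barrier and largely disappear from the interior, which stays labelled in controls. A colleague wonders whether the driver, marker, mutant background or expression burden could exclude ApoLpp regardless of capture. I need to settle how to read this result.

I will read this result as capture of ApoLpp at the barrier, supporting the view that much of the interior pool normally arrives from the haemolymph.

For the driver, red marker or mutant background to explain the loss, they would have to keep ApoLpp out when the nanobody is absent. The matched controls carry those same components, and their interiors stay labelled. The effect also appears in both the ApoLppII-eGFP/mutant and homozygous ApoLppI-eGFP larvae, so it does not depend on one background or tag position.

The burden of making the nanobody fusion is the only item on my colleague's list that the controls do not share. To account for the result, one more membrane protein would have to nearly shut down lipoprotein transport in cells that already tolerate a driven membrane marker. That is unlikely for a CD8 fusion, a routine and generally well-tolerated anchor in fly glia. By contrast, tight binding to eGFP is exactly what this construct does, and it predicts both halves of the observation: the tag builds up where the nanobody sits and is depleted beyond it. Expression burden is not a good reason to change the reading or add crosses.

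The anatomy fits as well. The fat body secretes abundant ApoLpp into the haemolymph, and circulating particles must meet the barrier glia before reaching the interior. ApoLppI and ApoLppII are cleaved from one precursor and travel together on lipophorin, so trapping either should give the same pattern, as it does here.

I will report the blinded barrier and interior scores for each of the three crosses per genotype, and conclude that trapping either subunit at the barrier depletes it from the brain interior, as expected for entry from the circulation.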